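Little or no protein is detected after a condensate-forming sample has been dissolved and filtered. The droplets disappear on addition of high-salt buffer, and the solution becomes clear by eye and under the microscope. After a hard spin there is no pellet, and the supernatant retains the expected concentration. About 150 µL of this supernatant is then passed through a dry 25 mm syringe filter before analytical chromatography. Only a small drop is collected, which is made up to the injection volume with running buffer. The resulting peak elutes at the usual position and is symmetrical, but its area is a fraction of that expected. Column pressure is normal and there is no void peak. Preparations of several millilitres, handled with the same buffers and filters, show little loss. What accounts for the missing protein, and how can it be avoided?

The protein is almost certainly still in the filter, in liquid that never came through. A dry 25 mm filter can retain 100 µL or more, which is most of this sample but little of a larger preparation. Making the drop up to volume then dilutes it, giving a normal but small peak. Adsorption may contribute slightly.

1. Skip filtration, spin at about 20,000 g for 10 minutes, and inject the supernatant.
2. If filtration is required, use a low-binding centrifugal filter or a 4 mm syringe filter, rinsed with high-salt buffer.

To confirm, measure the concentration of the undiluted drop. A normal value indicates retained liquid, while a low one indicates adsorption too. Flushing the used filter with about 0.5 mL of high-salt buffer should recover much of the protein.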